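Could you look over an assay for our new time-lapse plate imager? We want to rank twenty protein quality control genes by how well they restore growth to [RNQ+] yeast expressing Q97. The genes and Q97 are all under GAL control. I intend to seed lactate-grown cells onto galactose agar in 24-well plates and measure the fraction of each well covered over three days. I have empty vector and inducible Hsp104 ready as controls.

Add an overnight induction in liquid before seeding. Otherwise Q97 can aggregate before the co-induced protein acts, and even Hsp104 may produce a few islands that barely register as coverage.

1. Transform one [RNQ+] stock afresh and grow independent clones in selective lactate at 30°C.
2. Transfer a portion of each to selective 2% galactose overnight, leaving the rest in lactate.
3. Seed both at matched densities, in tenfold steps, on selective galactose and glucose agar. Preinduced glucose wells may differ because of polyQ killing.
4. Rank mainly by reproducible, even coverage in preinduced wells relative to preinduced vector.
5. Have the imager count individual colonies in directly seeded wells. A recurring excess over vector supports suppression, probably through slow loss of Rnq1 seeds.
6. Retransform hits and check Q97 expression to exclude escapers, then compare soluble and pelleted Rnq1.

This advice rests on limited, qualitative evidence from drop tests, so pilot both routes in your wells. Choose an induction time that gives an even Hsp104 lawn while vector stays inhibited, and avoid prolonged passaging.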